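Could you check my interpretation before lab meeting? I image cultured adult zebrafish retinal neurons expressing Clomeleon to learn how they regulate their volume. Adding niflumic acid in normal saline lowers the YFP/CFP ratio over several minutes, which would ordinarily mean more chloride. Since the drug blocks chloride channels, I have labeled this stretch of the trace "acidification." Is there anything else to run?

Hold off on that label. A blocker can depolarize neurons, drawing chloride in through routes it leaves open. Ten millivolts raises the passive chloride level by about half.

Repeat the application with gluconate replacing all but about 8 mM of bath chloride, starting from a settled baseline. If the shift vanishes, that supports real entry. If it survives, suspect pH or optical interference. Check with a pH indicator too, because substitution can itself change pH. Then apply niflumic acid alone in current clamp. Depolarization, together with dependence on bath chloride, would favor relabeling that stretch as influx.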